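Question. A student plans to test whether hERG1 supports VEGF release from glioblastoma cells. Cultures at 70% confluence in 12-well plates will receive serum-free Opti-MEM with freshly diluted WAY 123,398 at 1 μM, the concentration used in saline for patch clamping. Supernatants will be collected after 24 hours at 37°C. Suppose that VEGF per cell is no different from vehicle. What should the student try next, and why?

Model answer. The design treats an effective concentration as a property of the compound alone, although it also depends on what the compound is dissolved in. Changing the solution can leave less activity than the label implies. Here the change is from saline to Opti-MEM, where 1 μM of this blocker loses much of its effect within 15 minutes, despite the absence of serum. Protein binding or degradation may be responsible, but neither is established. The error favours a null, so abandoning hERG1 now could discard a real contribution.

The next step is to measure block under culture conditions. The student should prepare 1, 5, 20 and 40 μM in fresh saline, in Opti-MEM incubated for 15 minutes, and in Opti-MEM incubated with cells for 24 hours. Using hERG1-expressing cells, they should record tail current at −120 mV after 10 seconds at 0 mV, including drug-free medium as a control. Percentage block is 100 × (1 − current with drug / current without drug).

They should then repeat the secretion assay across that range, checking the top dose on a line with related EAG channels but no hERG1. A real dependence should follow the block measured in medium, and a null counts only where that block stays strong.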